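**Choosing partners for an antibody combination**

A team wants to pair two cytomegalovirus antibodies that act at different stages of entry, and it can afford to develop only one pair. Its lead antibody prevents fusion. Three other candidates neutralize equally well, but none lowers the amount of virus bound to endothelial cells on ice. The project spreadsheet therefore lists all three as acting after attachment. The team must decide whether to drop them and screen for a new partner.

Keep the candidates until their binding has been measured at body temperature. Chilled cells may display mainly heparan sulfate tethering, so the desired blocker of stable attachment could already be on the list.

Preincubate dual-labeled virus with each antibody or an inactive control for two hours at 37°C. Expose warm cells for 20 minutes, exchange the inoculum for medium with the same antibody, and fix after another 100 minutes. Calculate two treated-to-control ratios: A for all particles per cell, surface plus internal, and P for the fraction of capsids without envelope signal.

Their product approximates capsid delivery, but the separate values guide the choice. A candidate with low A and P near one probably complements the lead's stage of action. One with A near one and low P acts at penetration, as the lead does.

Repeat in fibroblasts, since the pattern can change with cell type. Few data show how often cold assays misclassify inhibitors, and degradation can mimic weak attachment, so confirm the chosen candidate with an early time course before testing the pair.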